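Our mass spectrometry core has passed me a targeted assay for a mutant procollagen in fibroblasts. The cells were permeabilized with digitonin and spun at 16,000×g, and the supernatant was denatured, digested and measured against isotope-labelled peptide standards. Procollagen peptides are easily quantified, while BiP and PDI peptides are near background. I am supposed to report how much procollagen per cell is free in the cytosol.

These peptides come from everything left suspended at 16,000×g, including transport vesicles that denaturation later opens. However precise the instrument, I therefore have an upper bound on free procollagen extracted. Low BiP and PDI cannot exclude carriers, since both mainly stay in the ER. I will request fresh extract, clear it at 100,000×g for 30 minutes at 4°C, and monitor ERGIC-53 peptides to confirm vesicle removal. Before denaturing, I will check that a procollagen antibody depletes the signal without detergent, alongside an irrelevant antibody. Then I can quantify the cleared, accessible pool.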